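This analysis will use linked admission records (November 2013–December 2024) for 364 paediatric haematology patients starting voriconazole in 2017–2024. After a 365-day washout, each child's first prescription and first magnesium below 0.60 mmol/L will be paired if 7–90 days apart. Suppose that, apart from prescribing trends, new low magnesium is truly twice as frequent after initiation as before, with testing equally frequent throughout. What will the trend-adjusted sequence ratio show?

The trend-adjusted sequence ratio should be about 2, subject to sampling error. The crude ratio of drug-first to magnesium-first children will reflect both the true doubling and any prescribing trend, and dividing by the null ratio will remove the trend. Because testing is equally frequent throughout, low magnesium has the same opportunity to be detected on either side of initiation.

The washout could distort this if it let many continuing courses or recurring low results pass as new, or removed valid pairs mainly from one order. Neither is likely here. Records begin more than three years before the earliest initiation, so the start of the database does not truncate anyone's look-back. Children receiving continuing voriconazole or having persistent low magnesium are seen far more often than yearly, so 365 days should identify them. An occasional recurrence after a clear year is reasonably treated as a new episode. The same rule applies to both events, and any valid pairs lost will mainly reduce precision.

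The confidence interval will depend on how many of the 364 children have both events 7–90 days apart. With 60 pairs and little trend, for example, a ratio of 2 would have a rough 95% interval of 1.2–3.4. We will read such a result as new low magnesium arising about twice as often after starting voriconazole as before.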